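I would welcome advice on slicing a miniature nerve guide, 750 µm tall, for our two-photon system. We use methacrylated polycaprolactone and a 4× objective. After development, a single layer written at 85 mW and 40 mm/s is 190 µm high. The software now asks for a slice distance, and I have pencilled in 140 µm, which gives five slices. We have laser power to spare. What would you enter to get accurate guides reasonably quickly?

Most people choose a distance a little below the single-layer height, as you have, but that overlap does not ensure the slices hold together in developer. They may touch only through lightly crosslinked edges, leaving a shortened or collapsed guide, or none. The workable distance could be about five times smaller.

Your spare power is unlikely to close that gap, since it tends to increase height without repairing the stack. Nor should you rely on slower scanning.

Write 750 µm test blocks with slice distances from 10 to 140 µm, in increments of 10, at a few powers and speeds that single layers tolerate. Match the guide's hatching, surface preparation and development. Measure their profiles afterwards and divide each height by 750 µm. Enter the greatest distance that dependably yields well-formed blocks with a ratio close to one, watching for overgrowth at the finest settings. Then increase scan speed for throughput, and compare a real guide before and after developing it.

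The factor of five is known from just one setup, so trust your blocks over that number.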